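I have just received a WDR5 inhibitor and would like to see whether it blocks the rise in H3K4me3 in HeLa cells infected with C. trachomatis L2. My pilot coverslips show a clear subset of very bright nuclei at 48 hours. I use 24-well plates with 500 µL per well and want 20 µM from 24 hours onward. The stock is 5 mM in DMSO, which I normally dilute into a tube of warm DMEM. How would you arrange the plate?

Put the inhibitor into the medium already on the cells, and leave some infected wells completely alone. Swapping in warm DMEM at 24 hours would weaken the methylation seen in your pilot, even in the DMSO controls, and give the inhibitor a smaller effect to block.

Each well needs 500 × 20 / (5,000 − 20), or 2 µL, of stock. Draw off roughly 100 µL, combine it with the stock, return it to the same well, and tilt the plate to mix. Repeat with DMSO for the controls.

Make the four rows untouched, DMSO, inhibitor, and fresh DMEM only, with three infected and three mock wells per row. The untouched row should reproduce your pilot, and the DMEM row will show how much feeding erases. I expect the DMSO row to hold up, but that is a prediction, so verify it before assessing the drug.

Mask the inclusions, then plot nuclear intensities and the share exceeding twice that row's mock average. Quantify inclusion staining as well, because slowing the bacteria would reduce H3K4me3 indirectly.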